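When does a blank result mean that nothing is there?

An antibody called MEM154 recognises one variant of an immune receptor on donors' blood cells. Engineered cells with that very variant can barely stain, probably because they display much less receptor, and so get assigned to the wrong type.

Yeast geneticists detect restored wall chitin with a dye that inhibits growth. On rich medium, a moderate dose catches strong restoration but can miss partial restoration. A higher dose can inhibit cells with no extra chitin, so the better remedy is a different medium.

In both, conditions adequate for a strong case turn "less" into "none".

**Exercise**

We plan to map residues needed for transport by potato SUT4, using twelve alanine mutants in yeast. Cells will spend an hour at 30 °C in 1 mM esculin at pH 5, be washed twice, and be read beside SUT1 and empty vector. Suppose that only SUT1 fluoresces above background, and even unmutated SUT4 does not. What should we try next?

**Solution**

SUT1 corresponds to the donor cells and the strongly restored yeast: it validates the test only for strong signals. SUT4 has lower affinity and is probably seldom occupied at this concentration. Rebuilding the constructs could waste weeks on sound clones. Here the dose can usefully be raised, although the dye warns us to verify specificity.

Functional SUT4 can be indistinguishable from empty vector at 1 mM esculin. Not every laboratory finds this, so test the wild type at 1, 2, 4 and 8 mM, keeping pH 5 and including empty vector throughout. At 8 mM, add 20 mM sucrose, glucose or sorbitol separately. Sucrose should remove almost half the uptake and the others little. Only then compare the mutants.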